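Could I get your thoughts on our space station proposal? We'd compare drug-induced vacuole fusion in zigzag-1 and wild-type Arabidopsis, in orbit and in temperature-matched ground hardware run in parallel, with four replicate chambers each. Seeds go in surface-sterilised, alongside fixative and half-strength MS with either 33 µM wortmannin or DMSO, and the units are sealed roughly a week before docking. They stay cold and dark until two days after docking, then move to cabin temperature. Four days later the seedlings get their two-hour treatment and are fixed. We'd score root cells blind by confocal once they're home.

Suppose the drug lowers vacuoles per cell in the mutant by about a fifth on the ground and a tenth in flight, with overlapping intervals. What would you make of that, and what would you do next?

I'd start with what your two arms really share. The wortmannin spends about nine days cold and four days warm in medium, and it can hydrolyse or react with amines. However, mildly acidic half-strength MS is gentler than neutral, amino-acid-rich culture medium, and a reduction against DMSO on the ground would suggest that active drug remains. Some loss could shrink both responses, but halving only the flight response would require substantially different decay. With the same batch, timing and temperatures, that is unlikely.

Delivery cancels less neatly, because liquid wets roots differently in orbit and there is no buoyant convection. Still, a small molecule diffuses roughly two to three millimetres through water in two hours, far more than a root's width. Provided the injection covers the seedlings, this should be minor, and poor coverage would probably show up as patchy fixation too.

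The starting point may also differ. If flight itself increases fragmentation in the mutant, the same absolute loss of vacuoles becomes a smaller percentage. Explaining the entire gap would take a doubled baseline, which your DMSO chambers would readily reveal. Compare absolute counts as well as ratios, in the same root zone.

I'd read your result as compatible with drug-induced fusion in both settings, with a hint of a weaker response in flight that has not been established. Overlapping intervals demonstrate neither a difference nor equivalence, so estimate the drug-by-flight interaction directly, with chambers as the replicates. With four each, it will probably span both no difference and a meaningful reduction. The design is reasonable, and I'd use that chamber variance to size a repeat, ideally with an onboard 1 g centrifuge to separate gravity from other flight effects. A ground rehearsal comparing stored and fresh drug would show whether you can gain a larger response to work with.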